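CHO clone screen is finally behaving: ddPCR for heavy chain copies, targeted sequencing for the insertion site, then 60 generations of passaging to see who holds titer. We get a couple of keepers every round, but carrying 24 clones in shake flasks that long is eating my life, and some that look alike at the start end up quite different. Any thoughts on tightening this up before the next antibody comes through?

I'd cull harder up front and move the survivors out of flasks. Keep the best 12 or so in shaken 24 deep-well plates at 2 to 3 mL, or 50 mL vented spin tubes at 10 mL, splitting twice weekly to a fixed density. Run an old keeper and an old failure alongside to check that the smaller format ranks them correctly.

Clones that start alike usually diverge through promoter silencing or copy loss, especially from tandem arrays. Favor those with a few intact copies at one site, and add light chain to your ddPCR. Intracellular heavy and light chain staining by flow is probably your most useful addition, since a low-producing shoulder can appear well before bulk titer falls.

Passage without selection to expose weak clones, and check flow, copy number and specific productivity at generations 0, 15 and 30. Falling copies mean loss, while steady copies with falling mRNA suggest silencing. Drop anything with a growing negative population or a productivity decline beyond about 30%, then take the best four to six to generation 60. Early screens miss some late failures, so the finalists still need the full run.

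Freeze vials at each checkpoint, then thaw early and late passages together for one fed-batch comparison, which keeps media lots and assay drift from masquerading as instability. If you have early vials from previous rounds, try the flow stain on those first to see whether it would have picked your keepers.

If more antibodies are coming, a recombinase landing pad at one of your proven insertion sites is the best long-term fix, though it takes months to build and validate. For the very next one, a transposase system such as piggyBac is quicker to adopt and usually gives a higher proportion of stable clones.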